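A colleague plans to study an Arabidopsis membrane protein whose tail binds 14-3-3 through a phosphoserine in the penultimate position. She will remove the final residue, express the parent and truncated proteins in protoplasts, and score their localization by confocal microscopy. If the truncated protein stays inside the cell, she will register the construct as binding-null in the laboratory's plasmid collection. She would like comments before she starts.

The imaging will establish localization, but the proposed label needs a binding measurement. In human TASK-3, removing the residue after the phosphoserine prevents most surface expression and impairs phosphorylation, while the phosphorylated tail still binds most 14-3-3 isoforms at low micromolar concentrations. Whether this plant tail keeps its affinity is unknown, and microscopy cannot tell her.

The main addition should be a side-by-side titration of synthetic parent and truncated phosphopeptides. She can use fluorescence polarization with 10 nM labelled peptide and 1 nM to 100 µM 14-3-3, with unphosphorylated peptide as a control. She should include several Arabidopsis isoforms, because one may lose binding while others retain it.

Separately, she should run parent, truncated and serine-to-alanine proteins from protoplasts on one Phostag gel, with and without phosphatase. Underphosphorylation calls for a short comparison using the relevant kinase, while normal phosphorylation directs attention to binding partners, including COPI.

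If only the parent phosphopeptide binds, she can register the construct as binding-null for those isoforms. If both bind, she should register its measured affinities and phosphorylation state instead.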